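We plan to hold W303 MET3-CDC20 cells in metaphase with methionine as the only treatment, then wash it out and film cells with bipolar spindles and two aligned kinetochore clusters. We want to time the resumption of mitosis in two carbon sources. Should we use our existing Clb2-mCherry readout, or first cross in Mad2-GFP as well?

Release from an arrest does raise the question of whether cells restart before they are ready. That can happen when a repair is still under way and its inhibitory signal is fading. After a long nocodazole block, for instance, Clb2 often starts falling with Mad2 still at kinetochores, probably because the last unattached ones cannot hold the arrest reliably.

That route needs kinetochores awaiting reattachment. Your cells stop for lack of Cdc20, with their microtubules intact and their chromosomes already attached. Washing restores the missing activator, and there is no spindle to rebuild.

Use the existing strain. Average background-subtracted Clb2 over mother and bud, smooth each trace, and compare the times from washout to sustained decline.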